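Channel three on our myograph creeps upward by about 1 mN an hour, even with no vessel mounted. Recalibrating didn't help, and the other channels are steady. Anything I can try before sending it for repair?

Try cleaning and drying it first, since salt or moisture where the transducer pin enters the chamber can cause creep. Rinse gently with distilled water, dry overnight, check that nothing rubs, and renew the grease seal if your model has one. Avoid pushing on the pin.

Then record for an hour, dry and unheated, with the electronics already warm. If drift appears only with heating, allow longer to equilibrate. If it appears only with buffer, suspect the seal.

If it persists, power off, reseat the connectors and swap inputs with a good channel. Drift that follows the unit points to its transducer or cable, while drift that stays on input three points to the amplifier. Either warrants repair, though ask whether you can fit a replacement transducer yourself.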